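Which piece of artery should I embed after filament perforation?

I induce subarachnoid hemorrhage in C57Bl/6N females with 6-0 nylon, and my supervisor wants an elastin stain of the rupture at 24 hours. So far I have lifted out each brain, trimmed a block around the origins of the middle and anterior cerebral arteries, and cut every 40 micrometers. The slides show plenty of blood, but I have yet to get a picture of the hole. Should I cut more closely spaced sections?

**Best answer**

In C57Bl/6 mice, the tear usually appears to lie in the proximal intracranial internal carotid artery, upstream of your block. The vessel turns sharply just after entering the skull, and stiff nylon probably carries straight on. Closer sections cannot recover tissue you left behind.

The key change is to cut the artery flush with the inner opening of the carotid canal, under direct vision, before lifting the brain away. Keep everything from there through the bifurcation, including short lengths of both branches, because the site varies between mice. Section from the canal end and look for a breach flanked by intact vessel. If it is absent or at the edge, inspect the stump in the skull base, and consider decalcifying bone and artery together if that recurs.

The evidence is limited, and strain or filament size probably matters, so check in a few freshly euthanized mice. Advance about 2 mm past resistance, leave the nylon in, remove the calvarium, and ease the brain up. Record the exit, then cut the filament before removing the brain.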